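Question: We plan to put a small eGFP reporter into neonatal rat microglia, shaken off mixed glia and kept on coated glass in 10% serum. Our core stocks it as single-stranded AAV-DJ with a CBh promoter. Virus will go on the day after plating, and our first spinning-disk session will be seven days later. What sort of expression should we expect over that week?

Best answer: Your first observation comes only after the customary wait for a whole class of vectors. Rules of that breadth hide differences between particular vehicles and cells, and they tend to survive because nobody looks sooner. If your cells are ready on day two, a first look on day seven will appear to confirm that microglia are slow, while costing five days in which the culture can change.

There is reason to suspect this. In neonatal mouse microglia in serum, single-stranded AAV-DJ with CBh can give dim, uniform expression within two days at 5 × 10^4 genomes per cell, with no detectable rise in inflammatory markers. Why is unknown, the evidence comes from one lab, and others' results are mixed. For rat cells, treat it as a possibility to test.

Try that dose and threefold either side, counting fluorescent cells against an untreated well on days one and two. Compare Nos2, Ptgs2 and Il1b with and without virus, using LPS as a positive control. If the signal is usable and the markers stay quiet, move your session to day two.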